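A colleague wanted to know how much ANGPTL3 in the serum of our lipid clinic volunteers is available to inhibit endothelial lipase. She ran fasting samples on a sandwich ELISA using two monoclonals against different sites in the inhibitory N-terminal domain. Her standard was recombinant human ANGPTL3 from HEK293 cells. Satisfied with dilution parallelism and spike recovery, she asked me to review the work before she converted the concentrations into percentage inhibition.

Most people would first read those concentrations off a recombinant inhibition curve, but the standard and the samples contain different things. Inhibition requires trimers, which make up most of the recombinant protein. Most serum ANGPTL3 appears to be full-length, inactive monomer. Two different antibodies count both forms, even when both bind the N-terminal domain, so expect more than twofold overstatement, possibly much more. Parallelism and recovery cannot expose this.

I recommended remeasuring with one monoclonal on both sides. She should biotinylate part of an N-terminal antibody for capture and label another part for detection. Capture occupies a monomer's only epitope, so only oligomers give signal. The calibrator should be wild-type protein whose trimer content has been checked by blue native PAGE or mass photometry. For intact trimers, nM equals ng/mL divided by 190.

She then needs to establish selectivity.

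1. Separate pooled serum on Superdex 200 and assay fractions for trimer, total ANGPTL3 and ANGPTL3/8. Expect an early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.
2. Repeat with separate spikes of wild type and the trimerisation-defective L124A mutant. Wild type should raise the trimer peak. The mutant should raise the second total peak and barely affect the trimer signal.
3. Confirm the monomer by immunoprecipitation and blue native PAGE, because it elutes earlier than size markers predict.
4. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge the antibodies. Correct for cross-reactivity or change clones.

Her report should give fasting trimer concentrations alongside total ANGPTL3, their ratio in matching units, and ANGPTL3/8. It should omit percentage inhibition, which even trimer values are not validated to predict in vivo. The assay also counts larger oligomers. Monomer inactivity is inferred from mutants in vitro, and monomer predominance rests on limited healthy material, so her own fractionation is an important check.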